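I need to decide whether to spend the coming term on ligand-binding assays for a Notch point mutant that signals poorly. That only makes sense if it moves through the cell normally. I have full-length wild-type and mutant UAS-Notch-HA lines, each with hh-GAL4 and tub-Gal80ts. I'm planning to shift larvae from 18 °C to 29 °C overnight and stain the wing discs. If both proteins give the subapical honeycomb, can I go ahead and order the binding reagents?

Wait until you have watched delivery, because a slowly exported protein could still build a honeycomb overnight. Two hours at 29 °C lets you see wild-type Notch in scattered single cells before it leaves the endoplasmic reticulum (ER).

For both lines, stain unshifted, two-hour and overnight siblings for HA and Calnexin, and scan the complete cell height. You need blank unshifted discs and perinuclear ER puncta after the pulse. Then return pulsed larvae to 18 °C and fix at 0, 1, 2 and 4 hours, adding Golgin84 staining and the endosome markers Rab5-CFP and Rab7-YFP. Wild-type protein begins reaching the Golgi at one hour, covers the apical membrane at two, and is also in endosomes at four. Compare the mutant at each stage.

Retain a long induction too, since an endosomal defect can appear only after prolonged expression. A 14.5-hour pulse with a 28-hour chase is workable for examining subapical clearance. Order the reagents if the mutant matches wild type after both short and long expression, and otherwise pursue the trafficking difference first.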